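A hasty reader of a malaria screen would discard any compound that leaves dormant parasites visible in liver cells. Yet damaged parasites are counted until they are cleared, and doses toxic to the host often bring counts back up, possibly because clearance needs healthy cells. A useful drug can therefore look inactive. More generally, a treatment can conceal its success by disabling whatever displays it.

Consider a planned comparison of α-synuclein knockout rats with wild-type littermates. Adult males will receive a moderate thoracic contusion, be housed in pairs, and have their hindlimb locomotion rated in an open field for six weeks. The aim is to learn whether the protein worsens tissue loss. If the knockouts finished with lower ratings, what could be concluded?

The outcome is observed through a process that the manipulation may itself disturb, so failure of that process could pass for failure to protect. Axon survival stands where parasite killing stood, and stepping stands for clearance. Because α-synuclein helps regulate dopamine release, low ratings establish poorer walking but leave tissue loss undecided.

Contused knockout mice can score about two Basso Mouse Scale points below controls despite better axon sparing and normal activity, probably because surviving circuits receive too little drive. In rats this is only a suspicion.

A toxic compound can be diluted, but a deletion cannot, so bypass the doubtful step. Rate both genotypes before and 15 minutes after a D1/D5 agonist on days 7 and 14. Pilot the dose, since 1 mg/kg of intraperitoneal SKF-81297 is a mouse figure. Temporary improvement in knockouts alone, without general stimulation, would support weak drive, while no improvement would leave the matter open. Assess tissue loss separately by counting axons and neurons.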